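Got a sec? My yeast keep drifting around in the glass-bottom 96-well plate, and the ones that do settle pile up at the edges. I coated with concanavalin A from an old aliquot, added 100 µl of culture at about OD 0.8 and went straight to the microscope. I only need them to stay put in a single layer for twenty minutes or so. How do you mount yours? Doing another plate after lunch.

I'd use fresh ConA and fewer cells, and let them settle. Old ConA loses its grip, and unattached cells drift to the edges.

Cover each well bottom with 50 µl of 1 to 2 mg/ml ConA for 15 to 30 minutes, remove it, rinse with water and air dry. Dilute cells to OD 0.1 to 0.2 in synthetic medium, washing out any YPD first because it hinders sticking. Add 100 µl and leave the plate flat for 15 minutes without swirling. Gently wash off floaters twice, add 200 µl of medium and image near the centre.

Try one well first. If cells still move, make the ConA with 1 mM each of calcium and manganese chloride, or use a 2% agarose pad under a coverslip.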